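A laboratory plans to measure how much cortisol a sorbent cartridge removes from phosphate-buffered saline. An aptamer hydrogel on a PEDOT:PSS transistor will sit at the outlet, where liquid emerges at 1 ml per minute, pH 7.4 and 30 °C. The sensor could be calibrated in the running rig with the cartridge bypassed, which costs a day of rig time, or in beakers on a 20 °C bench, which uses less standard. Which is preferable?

The instrument stands one step away from the event that matters, because capture of the target must be turned into some other change. Where such a conversion can fail by itself, absence of signal gets mistaken for absence of the event. Hearing researchers meet this with cochlear implants. The EEG response to a switch from steady to fluctuating pulses usually disappears for shallow fluctuations that the brain still follows, and nobody knows why.

For uncharged cortisol, the conversion is probably a compaction or extension of the DNA layer. If the aptamer already has its binding shape in the outlet stream, escaping cortisol will go unseen, and the cartridge will look better than it is.

Temperature can cancel or reverse this sensor's response without stopping binding, so calibrate in the rig. Rezeroing a bench calibration is no substitute. First locate any silent window by titrating between 18 and 37 °C. Then run ascending standards at 30 °C, about 15 minutes each, in triplicate with a nonbinding control. Fit the output change to S = Smax·c/(K + c), allowing Smax either sign. If the standards give no response there, change the aptamer before testing any cartridge.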